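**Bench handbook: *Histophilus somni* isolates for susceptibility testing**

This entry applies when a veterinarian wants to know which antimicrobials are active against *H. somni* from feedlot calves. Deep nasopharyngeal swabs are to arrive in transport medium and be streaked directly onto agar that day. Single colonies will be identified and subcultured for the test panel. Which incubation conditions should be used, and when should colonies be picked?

Use blood or chocolate agar in 5% CO₂, as usual.

1. Streak promptly and incubate at 35–37°C, because this organism needs rich medium and CO₂ for dependable isolation.
2. Inspect at 24 and 48 h, since colonies can be slow to appear. A 14 h harvest matters when sequencing dry-frozen calf swabs from aerated glucose BHI, where *H. somni* DNA can keep rising after total 16S plateaus. Directly streaked swabs have no broth harvest to time.
3. Pick well-separated colonies to ensure purity, confirm their identity, and proceed with the standard panel.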